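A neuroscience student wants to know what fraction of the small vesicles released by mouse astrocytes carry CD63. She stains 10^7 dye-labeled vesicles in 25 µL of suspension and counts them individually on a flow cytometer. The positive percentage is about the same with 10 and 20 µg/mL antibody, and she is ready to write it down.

Most people would accept that plateau as saturation. However, a vesicle scores positive only when bound antibody lifts it above the gate, so measured percentage = true percentage × fraction detected. A plateau shows only that concentration no longer changes that fraction. Volume still can, lowering CD63 roughly fourfold in small reactions while CD81 and CD9 hold steady. The cause is unsettled, and astrocytes need checking. For each marker, therefore, compare 25 with 100 µL, quarter the vesicle input, and vary antibody against matched isotypes. Accept a condition only when none of these raises the percentage.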